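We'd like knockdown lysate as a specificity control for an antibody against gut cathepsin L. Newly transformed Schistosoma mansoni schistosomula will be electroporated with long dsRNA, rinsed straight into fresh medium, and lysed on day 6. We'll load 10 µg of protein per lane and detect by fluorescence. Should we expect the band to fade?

Best answer: Your reagent meets its target only briefly, on the assumption that one push gets enough inside. Where uptake is mostly gradual, an early rinse leaves the treated sample much like the untreated one. Your two lanes may therefore look alike, and you could reject a perfectly specific antibody.

Young schistosomula seem to acquire long dsRNA chiefly from the medium, probably by eating it. Expect a pulse and rinse to lower gut transcripts by only 0–15%, and even tegument ones by only half. Soaking without a pulse lowers both by over 75%.

Make your lysate from worms kept in 30 µg/ml dsRNA for the full six days, with irrelevant dsRNA for the comparison lane. Reports from different labs vary, so verify knockdown by qPCR on part of each culture before judging the antibody, and allow for protein falling later than transcript.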